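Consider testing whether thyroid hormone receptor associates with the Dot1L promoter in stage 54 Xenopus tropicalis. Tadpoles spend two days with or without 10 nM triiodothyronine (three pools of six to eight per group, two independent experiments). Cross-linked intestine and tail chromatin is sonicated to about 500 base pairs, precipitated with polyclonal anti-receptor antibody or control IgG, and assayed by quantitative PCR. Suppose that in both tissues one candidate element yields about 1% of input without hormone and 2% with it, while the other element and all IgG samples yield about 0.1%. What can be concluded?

The receptor associates with one of the two Dot1L elements in both intestine and tail. It is present without hormone, and its signal roughly doubles with triiodothyronine.

Could the polyclonal antibody or the beads simply be collecting chromatin nonspecifically? Sticky beads would raise the IgG signal, and an antibody that bound chromatin generally would also recover the other element. Both instead sit at 0.1% of input, ten to twenty times below the positive element, so background cannot account for the enrichment. Occupancy without hormone also fits this receptor, which binds DNA in its unliganded state. The fragment size places the association within a few hundred base pairs of the amplified sequence.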